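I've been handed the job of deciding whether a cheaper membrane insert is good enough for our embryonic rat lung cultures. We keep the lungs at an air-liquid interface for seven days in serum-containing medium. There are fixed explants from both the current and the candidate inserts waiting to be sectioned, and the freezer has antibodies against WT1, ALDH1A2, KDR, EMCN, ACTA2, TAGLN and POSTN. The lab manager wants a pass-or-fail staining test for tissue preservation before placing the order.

Most people would start by measuring how much of the surface stains for WT1, reasoning that a good insert preserves the mesothelium. But that test could reject the inserts we already trust. In E12.5 mouse lungs cultured this way for a week, WT1 and ALDH1A2 are unreliable even in controls. KDR is too, although EMCN still labels endothelium, so lost signal needn't mean lost cells.

That knowledge is slender and qualitative, and I can't assume it carries over to rats. It does mean I shouldn't build a purchasing decision on an outline I've never seen in our explants, even on their exposed side.

I'll first section day-seven lungs from several independent cultures on the current inserts. These will define acceptable staining. I'll also collect uncultured rat lung at a stage comparable to mouse E14.5, process it identically, and stain everything together. If an antibody fails on that tissue, I need to troubleshoot the protocol or its reactivity with rat. If it works there and fails in explants, I'll suspect culture.

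Only markers that repeatedly pick out the right structures will enter the test. Going by mouse, my likeliest survivors are EMCN for vessels, ACTA2 or TAGLN for smooth muscle, and POSTN for fibroblast matrix. ALDH1A2 can't serve as insurance for WT1, since both may fail together.

Unless our controls vindicate those two, the form will say "mesothelium not assessable" and have no coverage box. I'll tell whoever scores that a broken, absent or displaced signal is not enough to blame the membrane or the dissection.

Should the lab insist on a mesothelial readout, I'd need a time course starting at explantation or a separately validated lineage label. Uncultured lungs suit mesothelial questions, but can't test an insert.

Last, I'll have current-insert slides scored blind. If they fail, I'll revise the criteria or discard the offending marker before judging the cheaper product.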